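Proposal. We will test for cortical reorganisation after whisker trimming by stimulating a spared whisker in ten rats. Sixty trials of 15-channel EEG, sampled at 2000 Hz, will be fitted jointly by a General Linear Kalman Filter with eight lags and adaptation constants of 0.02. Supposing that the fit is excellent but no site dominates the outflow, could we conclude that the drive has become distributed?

Review. Your evidence would be a diffuse pattern from a highly parameterised, quickly adapting estimator. Such estimators can produce diffuseness themselves, by scattering noise among their parameters.

Here the many lags and the fast joint update can credit passive sites with outflow. An unchanged network with a single driver could therefore look reorganised.

The conclusion would not follow, because joint fitting at this rate and with these constants can miss an intact driver even when the fit is excellent. Estimate connectivity within each trial, starting with constants of 0.02–0.05, and then average, allowing for later peaks. Add untrimmed rats, in which barrel cortex's lead over the runner-up should have a 95% bootstrap interval above zero. Claim reorganisation only if the single-trial analysis recovers that lead and shows it to be reliably smaller after trimming.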